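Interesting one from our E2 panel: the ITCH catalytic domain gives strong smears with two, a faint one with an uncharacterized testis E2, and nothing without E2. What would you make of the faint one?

It could be inefficient transfer to ITCH, but the clean lane without E2 doesn't establish that. A truncated HECT ligase can give a smear with an E2 that can't carry ubiquitin, though whether ITCH does is uncertain. Even real transfer wouldn't show a physiological pairing, since HECT domains accept ubiquitin weakly from many E2s at assay concentrations.

First run that E2 without ITCH, and with catalytically dead ITCH if you have it. Some E2s ubiquitinate themselves or build chains alone, so a smear that persists isn't evidence of ITCH activity. Blotting for ITCH or its tag will show whether the ligase itself is modified.

Then check that it has a catalytic cysteine and charges, because a partly inactive prep or poor loading by E1 would also look faint. Incubate it with E1, ubiquitin and Mg-ATP for 10 minutes, and compare it with a strong E2 on gels with and without DTT. If it charges poorly, try a fresh prep, remove any bulky tag or test UBA6 in place of UBA1.

If it charges well and needs ITCH, titrate it from 0.2 to 5 µM and sample at 5, 15 and 60 minutes beside its catalytic cysteine to alanine mutant and UBE2L3 or UBE2D2. Look low on the gel too, since efficient monoubiquitination can give little smear. If the signal stays weak and needs the cysteine, report it as weakly active in vitro, and pursue it only if you have evidence that the two meet in the same testis cells.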